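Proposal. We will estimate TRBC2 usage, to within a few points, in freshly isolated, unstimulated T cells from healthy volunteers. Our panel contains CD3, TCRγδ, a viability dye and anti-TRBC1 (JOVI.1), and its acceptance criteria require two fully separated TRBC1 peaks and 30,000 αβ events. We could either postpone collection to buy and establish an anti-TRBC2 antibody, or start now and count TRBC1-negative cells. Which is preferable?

Review. Sampling error is negligible with 30,000 events. The real question is whether an unstained cell can be assigned an identity. That fails when cells can look negative for other reasons: malignant or recently activated cells may lose surface receptor and inflate the TRBC2 estimate, and patient samples can show spurious dim subsets. Your cells are healthy and resting, with clean peaks required, so nearly every TRBC1-negative αβ cell will carry TRBC2.

Nor would a direct count automatically be better. Some clones, including SAM.2, can undercount, and reports are mixed enough that you would have to check any purchase yourself.

Start now. Gate live, single CD3+TCRγδ− lymphocytes, place the threshold in the valley, and divide TRBC1-negative cells by all αβ T cells. Label the percentage as inferred, noting that it omits the roughly 1–2% positive for both chains.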